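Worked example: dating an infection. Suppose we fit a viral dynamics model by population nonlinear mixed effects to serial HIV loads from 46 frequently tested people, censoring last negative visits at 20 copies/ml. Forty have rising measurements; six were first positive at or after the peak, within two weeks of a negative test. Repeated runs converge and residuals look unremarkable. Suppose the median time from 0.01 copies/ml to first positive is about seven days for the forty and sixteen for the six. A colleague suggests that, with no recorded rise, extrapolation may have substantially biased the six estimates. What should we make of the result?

The result is credible: the six were probably caught about nine days later in infection, and their estimates should be kept.

The missing rise could cause substantial bias if the model were free to draw almost any curve behind their first positive sample, but it is constrained in two ways. The forty supply the population growth rate and peak behaviour, and each of the six has a negative test that places the crossing of 20 copies/ml within the preceding two weeks. Much of that window is needed just to climb to the peak.

As a rough check, growth of half a log to 0.6 logs a day takes about two weeks or a little more to go from 0.01 to several million copies/ml. Sixteen days is therefore about right for people first seen at or beyond the peak. Their individual dates may be off by a few days because they borrow the group's growth rate, but nothing suggests a large systematic error. Report both medians, with individual uncertainty intervals.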